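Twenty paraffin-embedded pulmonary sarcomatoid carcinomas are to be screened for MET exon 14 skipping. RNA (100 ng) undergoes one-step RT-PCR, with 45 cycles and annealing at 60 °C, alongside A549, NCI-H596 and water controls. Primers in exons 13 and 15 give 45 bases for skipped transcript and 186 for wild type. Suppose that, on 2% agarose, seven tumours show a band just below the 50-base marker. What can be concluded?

Let's imagine that some of the seven prove wrong, although H596 gave the short band, A549 gave only the long one and water stayed blank. What did we miss? None of those controls contains fragmented, fixed RNA.

Wild-type cells can skip exon 14 at a low level. In intact A549 RNA, abundant full-length template outcompetes that trace. In paraffin RNA, a 45-base target survives perhaps four to twenty times better than a 186-base one, and it also amplifies more efficiently. Roughly, an extra 10% per cycle gives another seventeenfold over thirty cycles. A 1% background could then rival wild type, and running to 45 cycles hides the starting difference.

We also cannot distinguish 45 bases from primer dimer on 2% agarose. Clean water makes dimer less likely, although degraded tissue nucleic acid offers extra opportunities for mispriming.

Skipping is common in this tumour type, and thirteen negatives argue against a universal artefact, so several bands are probably real. But block quality varies, and we cannot tell which.

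We therefore have seven candidates, and cannot yet report 35% prevalence. We should quantify skipped and wild-type junctions with equally short probe assays, include wild-type paraffin tissue, and sequence DNA around exon 14's splice sites. Tumours with neither band need an RNA quality check before we call them negative.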